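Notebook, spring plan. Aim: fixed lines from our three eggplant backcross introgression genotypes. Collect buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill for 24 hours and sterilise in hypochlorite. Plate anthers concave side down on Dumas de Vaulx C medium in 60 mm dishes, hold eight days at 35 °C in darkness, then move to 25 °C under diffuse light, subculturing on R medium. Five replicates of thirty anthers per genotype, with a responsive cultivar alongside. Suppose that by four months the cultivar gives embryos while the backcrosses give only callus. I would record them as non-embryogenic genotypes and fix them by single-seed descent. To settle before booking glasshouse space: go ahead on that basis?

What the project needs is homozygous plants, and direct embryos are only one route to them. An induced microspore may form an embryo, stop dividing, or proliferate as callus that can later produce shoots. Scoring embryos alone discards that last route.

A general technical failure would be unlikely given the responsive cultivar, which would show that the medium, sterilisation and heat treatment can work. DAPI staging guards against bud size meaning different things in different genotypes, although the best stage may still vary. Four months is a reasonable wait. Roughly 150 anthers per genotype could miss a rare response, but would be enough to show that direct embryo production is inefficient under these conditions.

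Would the callus reflect the genotypes, though, or the one medium they were given? C medium supplies auxin and kinetin together, a combination widely used to make tissue proliferate as callus. Genotypes differ in hormone sensitivity, so a dose that lets the cultivar organise embryos could push these backcrosses into disorganised growth. More anthers would probably just give more callus. Regenerating shoots from it is a slow, uncertain rescue, especially as some may be somatic. It makes more sense to remove the likely stimulus and see whether embryos form directly.

Do not record the genotypes as non-embryogenic on this basis. Give each three extra replicates of 15 anthers on an auxin-free induction medium, keeping staging and heat treatment the same. A reasonable candidate is half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, although only the trial can show whether it suits them. Score embryos and callus separately, and book the glasshouse provisionally, with single-seed descent as the fallback.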